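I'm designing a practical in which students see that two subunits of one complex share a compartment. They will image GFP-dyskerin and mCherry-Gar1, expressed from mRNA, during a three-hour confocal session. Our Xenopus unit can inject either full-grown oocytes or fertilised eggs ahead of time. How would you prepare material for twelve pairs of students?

The demonstration relies on two labels being taken up equally well. In a ready-made structure, uptake depends on each part being replaced, and parts of one machine can be replaced at very different rates. Close partners may then appear to live apart.

With oocytes, your class would see red nucleoli with no green enrichment, and conclude the opposite of what you intend. Tagged Gar1 enters those existing nucleoli, but tagged dyskerin doesn't detectably accumulate, probably because its binding sites stay filled.

Ask for fertilised eggs, since dyskerin does accumulate in embryonic nucleoli. Have both mRNAs injected at the one- or two-cell stage, about a day before class, so that the embryos have finished gastrulating. Rehearse once, starting within 100–500 pg, and choose the lowest doses at which both colours stand out clearly in nucleoli.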